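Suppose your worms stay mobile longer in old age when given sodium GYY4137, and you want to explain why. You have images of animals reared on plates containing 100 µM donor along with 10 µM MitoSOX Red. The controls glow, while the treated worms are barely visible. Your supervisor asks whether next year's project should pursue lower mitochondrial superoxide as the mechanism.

You cannot choose a mechanism from those pictures, because this donor can quench the dye before a worm ever takes it up. The evidence is thin, so leave the worms out and see for yourself. Mix dye with donor or vehicle, on plates and in buffer with a superoxide source. Subtract each mixture's dye-free blank, then divide donor by vehicle. Consistently less than one means your images cannot be trusted. Next, pilot a repeat in which you treat, wash, and only then stain on donor-free agar. Commit the year only if the decrease survives and an independent redox sensor agrees.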